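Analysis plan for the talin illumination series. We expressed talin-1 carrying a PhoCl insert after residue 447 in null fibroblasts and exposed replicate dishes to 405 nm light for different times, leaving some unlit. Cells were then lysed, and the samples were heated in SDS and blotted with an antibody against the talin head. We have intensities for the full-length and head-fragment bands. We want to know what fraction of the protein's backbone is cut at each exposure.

These bands arise because violet light breaks the backbone within PhoCl, after which heat and SDS unfold the protein and the gel sorts its chains by size. Cut molecules yield the short band, and uncut ones run at full length.

Trouble arises when illumination is taken to mean rapid mechanical disconnection in a living cell. Tension cannot be trusted to make PhoCl release promptly, and that experiment would call for the AsLOV2-Zdk2 pair. Here the samples are denatured, so cut fragments separate regardless, and cleavage is the only quantity sought. Ordinary densitometry is appropriate.

We will use unsaturated images, subtract local background and calculate the cut fraction in each lane as fragment/(fragment + full length). A dilution series will check linearity, and we will check transfer of both bands because their sizes differ greatly. Unlit dishes will show any cleavage caused by handling or proteolysis. We will plot the fraction against exposure time, show the variation between independent dishes, and report it as backbone cleavage.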